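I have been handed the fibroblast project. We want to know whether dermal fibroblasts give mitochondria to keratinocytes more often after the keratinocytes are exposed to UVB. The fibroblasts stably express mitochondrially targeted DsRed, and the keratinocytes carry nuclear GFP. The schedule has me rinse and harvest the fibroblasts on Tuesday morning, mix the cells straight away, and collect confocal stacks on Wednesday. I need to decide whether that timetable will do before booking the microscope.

A hasty count would mistake fibroblast processes lying over a keratinocyte for mitochondria inside it, so I will score individual optical sections and side views.

Does mixing straight after harvest cause trouble too? It would if the donors had just been stained with MitoTracker. Those cells keep releasing dye after rinsing, and the recipients' own mitochondria take it up and look imported. In that case I would stain on Monday, wash extensively, leave the attached donors in dye-free medium for about 24 hours, and wash again at harvest.

My donors, however, make their own label. DsRed is a protein imported into their mitochondria, and there is no loaded dye to clear. An extra day in fresh medium would accomplish nothing, so the timetable stands.

On Tuesday I will harvest, count and mix at 1:1 with irradiated or unirradiated keratinocytes, keeping keratinocyte-only wells for each condition to set the red background. On Wednesday I will compare the fractions of GFP-marked cells containing discrete red mitochondria. I can book the microscope now.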